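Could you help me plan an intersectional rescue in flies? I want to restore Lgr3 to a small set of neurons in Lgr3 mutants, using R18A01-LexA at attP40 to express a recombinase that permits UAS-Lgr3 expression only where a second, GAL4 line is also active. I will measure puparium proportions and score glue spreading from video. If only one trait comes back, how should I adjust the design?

Most people would widen the intersection or add another copy of UAS-Lgr3. Neither removes the obstacle here, because R18A01-LexA, built from an Lgr3 enhancer, strongly disrupts glue spreading even in animals with working Lgr3 and no effector. It spares puparium shape. An intersection containing it can therefore restore shape without restoring the behavior, as though you had left out essential neurons.

First, outcross each driver separately in an Lgr3-normal background. Compare carriers with their driver-free siblings, keeping one score for shape and another for spreading. A defect confined to carriers reveals interference, although knowing about it does not cure it.

Next, take the interfering construct out of the genotype altogether. Keeping it as half of an intersection keeps the problem. Do not rely on a new activator or landing site either, since R18A01-GAL4 at attP2 also interferes, though less strongly.

R48H10-GAL4 shares six thoracic Lgr3-positive neurons with R18A01 and fully rescues both traits, at the price of labeling other cells too. Build your rescue around that line, without R18A01-LexA, before searching for more neurons.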